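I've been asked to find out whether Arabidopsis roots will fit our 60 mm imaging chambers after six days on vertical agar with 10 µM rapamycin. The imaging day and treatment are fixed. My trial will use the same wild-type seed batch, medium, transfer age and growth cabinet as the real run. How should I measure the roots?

My first worry would be that trial plants grow differently from the real ones, but seed and conditions are matched.

Then there is the long gap between dosing and measuring. A short-lived effect gets watered down by everything that follows it. Rapamycin at this dose can stop inhibiting roots after a day or two, possibly through precipitation, so final length understates sensitivity. To compare sensitivities, I'd need daily increments against same-day solvent controls.

But that error arises only if I use length to infer how strongly the drug acts. I need the length itself. Any recovery will happen in the real run too, and the chamber must hold that growth as well.

I'll scan once on day six with a ruler, trace the whole roots, and check the longest against 60 mm.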